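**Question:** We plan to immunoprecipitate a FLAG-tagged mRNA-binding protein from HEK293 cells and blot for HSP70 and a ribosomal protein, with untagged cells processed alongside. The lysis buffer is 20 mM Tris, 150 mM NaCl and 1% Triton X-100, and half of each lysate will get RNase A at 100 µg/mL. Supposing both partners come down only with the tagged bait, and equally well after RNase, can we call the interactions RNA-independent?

**Best answer:** Most people would ask about sticking to the beads, but your untagged cells cover that.

My concern is that you would be arguing from a treatment's lack of effect without knowing that it reached its target. Anything enclosed can seem unresponsive simply because the agent stays outside. Hepatitis E virus wrapped in membrane, for instance, escapes antibodies against its protein shell, so positive sera test negative until detergent strips the wrapping.

Your target is RNA inside messenger ribonucleoprotein particles (mRNPs), where the covering is probably tightly packed protein. If that RNA stays uncut, partners tethered by it stay on the beads, and you would report protein contacts that don't exist.

Some mRNPs do withstand 100 µg/mL RNase A at 150 mM NaCl, even in Triton, yet release partners when digested in high salt. The evidence is limited to one overexpressed bait, so test yours. Adjust pairs of lysate aliquots to 150, 450 and 600 mM NaCl, then give one of each pair RNase and the other buffer. Incubate, precipitate and wash identically. At each concentration, divide the partner/bait ratio with RNase by the ratio without it.

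A value near one at 150 mM that drops in high salt indicates a protected RNA bridge. Loss with salt alone tells you nothing about RNA, so try an intermediate concentration. Only retention throughout supports a protein-mediated association, especially if another partner leaves in the same tube.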